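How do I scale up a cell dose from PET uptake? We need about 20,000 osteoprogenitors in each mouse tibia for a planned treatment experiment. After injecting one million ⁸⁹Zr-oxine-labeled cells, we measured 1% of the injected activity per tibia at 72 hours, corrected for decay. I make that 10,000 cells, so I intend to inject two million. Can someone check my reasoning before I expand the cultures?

Your arithmetic assumes all the tibial activity is still inside cells. Much of it may be zirconium that left dead cells elsewhere and bound to bone, in which case two million could fall far short. No killed-cell control will take that metal out of your measurement.

Remeasure the fraction under deferoxamine, which sends most liberated ⁸⁹Zr out of the animal while apparently sparing label in living cells. Use 50 mg/kg by intramuscular injection, once 30 minutes before the cells and then three times per day for the full 72 hours. Keep some mice undosed to see how much uptake disappears. Give others free ⁸⁹Zr, with and without the drug, because removal is incomplete. At the end, separate marrow from bone and count both.

Then calculate cells to inject as 20,000 ÷ the fraction of injected activity per tibia in chelated mice, assuming delivery scales with dose. That may still be optimistic, since residual metal and engulfed debris also count. This technique has not been validated by qPCR in bone, so confirm delivery with donor-specific qPCR before committing.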